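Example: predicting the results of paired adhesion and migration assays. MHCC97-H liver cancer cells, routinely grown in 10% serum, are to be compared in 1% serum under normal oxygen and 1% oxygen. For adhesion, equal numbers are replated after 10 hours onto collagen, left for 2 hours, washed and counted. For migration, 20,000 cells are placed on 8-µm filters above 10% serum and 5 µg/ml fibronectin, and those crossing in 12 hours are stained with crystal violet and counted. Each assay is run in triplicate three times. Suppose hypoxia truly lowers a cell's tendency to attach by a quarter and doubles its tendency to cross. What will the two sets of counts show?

I'll follow the cells through the handling and look for anything that treats the two groups differently. The drop to 1% serum, the detachment and the collagen are shared. Harvesting in air does reoxygenate only the hypoxic cells, and HIF-1α decays within minutes, while fresh medium and plastic carry some oxygen. However, changes in adhesion proteins built up over ten hours should generally persist for hours. I'd expect brief handling to soften the contrast only slightly, with each assay run at its assigned oxygen level.

Next I wonder whether weaker attachment could undercut the migration count, either by delaying attachment on top or by letting cells fall off underneath. If the whole adhesion penalty carried over, a doubling would become 1.5-fold, and erasing it would require losing half the hypoxic migrants. But a two-hour attachment test ending in a wash is much more demanding than twelve undisturbed hours on a filter. The fibronectin and serum vitronectin also do more than attract cells: they adsorb to the membrane and give arrivals a good foothold. I therefore expect little selective loss. Crystal violet goes on at the end, and because cells are counted, differences in size or dye uptake hardly matter.

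Finally, the 10% serum is a mitogen as well as an attractant, so normoxic cells might divide more after crossing. With a doubling time of roughly a day or more, and only part of the twelve hours spent underneath, I estimate a differential of around 10% at most, which is small beside a twofold effect.

I expect the hypoxic adhesion counts to be about 75% of the normoxic counts, and the hypoxic migration counts to be about twice the normoxic counts. Fewer cells sticking to collagen and more crossing the filter are compatible results, and both should reflect the true changes reasonably well.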